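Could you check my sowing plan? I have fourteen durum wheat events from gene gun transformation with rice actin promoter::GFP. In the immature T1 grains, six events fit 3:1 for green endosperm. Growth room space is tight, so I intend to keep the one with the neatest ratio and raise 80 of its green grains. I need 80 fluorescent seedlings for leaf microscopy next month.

Picking a tidy endosperm ratio and sowing the green grains is common practice, but it tends to overpredict fluorescent seedlings. An embryo can inherit the insert without expressing it, even under the actin promoter. Expect to lose about a tenth on average and everything in an occasional event. A 3:1 ratio is no guarantee, so test all six before dropping any.

Isolate about 50 embryos per event at 20–25 days after anthesis, including some from dark grains, and germinate them for a few days. Keep each matched to its endosperm score. Count grains positive in both tissues (a), endosperm only (b), embryo only (c), and neither (d).

Your requirement is 80 × (a+b)/a green grains, plus spares for chance and failed germination. If a is zero, extra sowing is no remedy. If n green grains all agree, the failure rate could still be about 3/n at the 95% limit.

Keep several events with good agreement, and choose your 80 plants by looking at their leaves. PCR will tell you whether the dark ones are silent carriers.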